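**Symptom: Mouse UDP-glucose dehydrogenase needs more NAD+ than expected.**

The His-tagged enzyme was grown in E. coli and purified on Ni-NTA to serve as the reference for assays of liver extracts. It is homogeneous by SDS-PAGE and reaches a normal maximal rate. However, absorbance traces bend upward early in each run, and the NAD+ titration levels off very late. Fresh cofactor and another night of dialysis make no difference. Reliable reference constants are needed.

**Likely cause:** The human enzyme leaves E. coli carrying the inhibitor UDP-4-keto-xylose, which creates a lag and inflates apparent Km values. Dialysis, salt and gel filtration fail to dislodge it. Evidence for other allosteric homologs is preliminary, so test yours.

**Diagnosis:** Take a spectrum of imidazole-free enzyme near 7 mg/mL. Heat it in boiling water for one minute, cool, centrifuge, and measure the supernatant. Divide its A262 (1 cm) by 9,820 for molar nucleotide. Divide the A280 lost with the pellet by the mouse subunit's extinction coefficient (the human value is 50,600) for molar subunits. Substantial occupancy calls for stripping.

**Remedy:**

1. Confirm that an aliquot tolerates pH 9.2.
2. Bind the enzyme to the resin and complete the normal washes.
3. Apply glycerol-free **50 mM sodium tetraborate, 100 mM NaCl, pH 9.2**, until A260 returns to baseline. Check fractions for escaping protein, since this wash was established on cobalt.
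4. Elute with 300 mM imidazole and dialyze.

**Confirmation:** Occupancy should be near zero and traces should start straight. Otherwise, lengthen step 3.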